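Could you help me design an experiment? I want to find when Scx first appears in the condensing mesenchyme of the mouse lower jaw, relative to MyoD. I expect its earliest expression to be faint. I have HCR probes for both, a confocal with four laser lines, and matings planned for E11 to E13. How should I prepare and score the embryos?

What catches my attention is that you need to trust a negative for something scarce, buried in closely packed material. Anything standing between an agent and its destination can turn "didn't arrive" into "doesn't happen". Cell biologists meet this when lipid transfer goes undetected across a fine-pored insert but occurs with unfiltered donor medium, possibly because the insert retains large carriers.

For you, the obstacle is probably the fixed mesenchyme itself. Whole mounts show jaw Scx about a day after MyoD, although both are present at E11.5. You would infer a sequence that the data can't support, and stronger probe or good rib staining wouldn't protect you.

Use fresh-frozen sections for both genes. Dissect in cold RNase-free PBS, stage by morphology, and freeze the unfixed heads in OCT on dry ice. Cut 12–20 µm serial sections, fix for 15 minutes in cold 4% paraformaldehyde, take them through graded ethanol, and rinse. Omit protease initially and hybridize at 4–16 nM. Score a stage as positive when adjacent sections from several embryos exceed no-probe controls. If your youngest stage is positive, report onset as at or before it, and collect earlier embryos.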